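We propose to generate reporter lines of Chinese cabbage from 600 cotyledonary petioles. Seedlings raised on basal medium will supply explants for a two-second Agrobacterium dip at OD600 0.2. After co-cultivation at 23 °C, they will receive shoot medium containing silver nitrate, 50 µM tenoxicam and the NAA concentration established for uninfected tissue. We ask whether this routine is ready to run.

Review: The proposal allows for an injury only after inflicting it, and borrows its growth conditions from uninjured material. Some protective treatments cannot work retrospectively, and stressed tissue need not share the optimum of healthy tissue.

Infection alone can cost these explants 30–70% of their shoots. Tenoxicam during shoot induction does not restore them, and the borrowed NAA level may be too low. The authors could end up blaming their genotype for a poor harvest.

I request two changes before approval. Move the 50 µM tenoxicam to the seed germination medium, and use it nowhere else, including co-cultivation. Limited evidence puts the gain at a little over a third in total shoots, possibly because immunity is already subdued at inoculation. Then choose NAA on infected explants, comparing the present concentration with several higher ones at unchanged cytokinin.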